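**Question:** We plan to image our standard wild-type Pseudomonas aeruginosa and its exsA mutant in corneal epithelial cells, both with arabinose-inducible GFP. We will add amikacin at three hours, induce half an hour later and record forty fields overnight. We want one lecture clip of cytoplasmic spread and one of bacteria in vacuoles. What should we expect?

**Best answer:** You are switching on a label in working cells, which can change what they do. With this plasmid, arabinose can reduce type III secretion, so fewer wild-type bacteria spread and the strains look more alike. That may well happen in your wells.

To mislead you, however, it needs a conclusion that depends on how often spread occurs. You want one example of each behaviour. Spread becomes less common but still happens, and the mutant stays in vacuoles either way.

Expect to find both clips. Keep the shared label, induce with 1% arabinose, and choose living host cells, taking the spread from wild type and the vacuoles from the mutant.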